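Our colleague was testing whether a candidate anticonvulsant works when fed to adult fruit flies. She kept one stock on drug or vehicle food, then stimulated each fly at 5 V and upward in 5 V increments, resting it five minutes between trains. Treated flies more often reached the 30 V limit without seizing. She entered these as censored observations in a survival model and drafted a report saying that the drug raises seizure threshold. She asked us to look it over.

Stepping up the voltage and censoring the non-responders is standard, but it assumes that a train which causes no seizure has no lasting effect. Such trains can apparently protect flies from subsequent seizures, even five minutes later. The effect seems to vary with genotype, so a drug might alter it too. The evidence is sparse and does not establish this for drugs, but her design cannot tell it apart from a raised threshold.

We recommend randomizing new flies from each food between her present schedule and one that opens well above the usual seizure voltage, for example 20, 25 and 30 V. She should verify giant fiber responses in non-responders, count the fraction seizing, and compare drug with vehicle under each schedule by Fisher's exact test.

A benefit under both would support reduced baseline susceptibility. A benefit that disappears with the high start would suggest dependence on the preceding trains. Holding another high-start group mounted for 15 extra minutes would test whether elapsed time explains it instead. She should keep the survival model only if each treatment gives matching fractions across schedules, remembering that small groups can hide sizeable differences.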